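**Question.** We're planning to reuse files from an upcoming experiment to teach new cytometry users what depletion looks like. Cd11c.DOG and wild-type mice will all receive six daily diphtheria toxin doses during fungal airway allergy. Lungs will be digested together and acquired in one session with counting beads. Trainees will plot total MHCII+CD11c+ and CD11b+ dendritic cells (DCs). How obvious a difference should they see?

**Best answer.** Day-to-day instrument variation would be most people's worry, but your single session takes care of that.

Look instead at how many populations feed each plot. When several sources contribute to a signal, a big shift in one may hardly register. In worms, scavenger cells collecting a tagged neuropeptide can stay equally bright while stimulated neurons dim, probably partly because other neurons go on releasing it.

Your changing source is the conventional DCs, and the others do more than carry on. CD64+ inflammatory DCs become more numerous than in controls and can wholly cover the loss. Trainees will see little or no fall in either plot, and will probably call an effective depletion a failure.

Make sure that the panel includes XCR1, Mgl2, CD26 and CD64 before the files are collected. Have trainees split CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. They should then graph absolute subset counts next to the totals, and read depletion from the XCR1+ cDC1s and Mgl2+ cDC2s.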